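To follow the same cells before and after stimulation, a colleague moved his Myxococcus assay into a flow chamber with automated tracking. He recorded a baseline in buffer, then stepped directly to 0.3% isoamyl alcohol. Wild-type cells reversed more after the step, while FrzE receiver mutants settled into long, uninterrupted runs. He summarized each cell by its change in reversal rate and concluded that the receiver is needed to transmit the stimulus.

Pairing controls for differences between cells, but one large step skips the doses that reveal the receiver's role. Cells without this brake reverse more than wild type under mild stimulation and almost stop under strong stimulation. Their long runs may reflect an overdriven pathway.

He should replace the jump with a staircase from buffer through the wild-type plateau, using small steps around half the plateau dose and running a kinase null alongside. Fresh chambers at single doses will check for exposure history. He must find the crossover in this device, because doses may not transfer between assays. Each level needs at least ten minutes of frames taken 15 seconds apart, and the tracker should accept only turns in which fluorescent FrzS changes poles, since stick-slip motion inflates low counts.

The most informative addition is a receiver mutant that also lacks the amplifier FrzZ. If it keeps reversing at the top step, like cells lacking only FrzZ, then lowering the signal has restored switching. That supports over-signaling, although the mechanism remains unknown. Reproducing the collapse in plain buffer with hyperactive FrzCD would exclude alcohol damage.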